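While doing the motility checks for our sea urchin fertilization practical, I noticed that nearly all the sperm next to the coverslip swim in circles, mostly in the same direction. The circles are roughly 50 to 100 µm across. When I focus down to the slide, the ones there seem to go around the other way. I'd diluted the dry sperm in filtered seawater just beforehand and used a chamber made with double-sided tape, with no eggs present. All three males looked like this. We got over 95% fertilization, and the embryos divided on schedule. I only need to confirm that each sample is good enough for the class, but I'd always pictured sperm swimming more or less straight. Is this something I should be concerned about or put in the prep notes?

This is normal, and with over 95% fertilization and cleavage on schedule, all three samples are good for the class.

Sea urchin sperm swim in helices in open water, but near glass they settle into circles of about that size, mostly with the same handedness. The direction appears reversed on the slide because those cells face the opposite surface while you're still looking from above.

For the prep notes, I'd write: "Sperm normally circle near glass, in opposite directions at the coverslip and slide. Look for vigorous movement in most cells." On the day, keep the dry sperm cold and dilute it just before use, since motility fades after dilution.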